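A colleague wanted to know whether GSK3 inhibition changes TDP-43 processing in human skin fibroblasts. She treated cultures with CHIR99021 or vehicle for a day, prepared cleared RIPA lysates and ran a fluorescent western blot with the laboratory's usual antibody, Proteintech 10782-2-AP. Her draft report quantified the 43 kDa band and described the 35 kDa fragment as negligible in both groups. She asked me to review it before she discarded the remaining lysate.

I advised her to rerun the lysate with Abcam ab57105. Although its immunogen overlaps the fragment, 10782-2-AP can show full-length TDP-43 while missing the endogenous 35 kDa band. Even a fall of more than half after GSK3 inhibition could therefore go unseen. She should first establish that the vehicle fragment is strong enough to measure such a fall, then normalise it separately to a loading control and to full-length protein. Results differ between laboratories, and this preference comes from neural cells, so she should check both antibodies on her fibroblasts.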